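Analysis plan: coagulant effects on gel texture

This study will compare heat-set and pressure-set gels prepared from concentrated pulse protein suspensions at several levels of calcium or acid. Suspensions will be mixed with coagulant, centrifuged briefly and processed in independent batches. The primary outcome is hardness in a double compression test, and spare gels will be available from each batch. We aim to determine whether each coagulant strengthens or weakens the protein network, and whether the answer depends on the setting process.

We will not infer network strength from hardness alone. Coagulants can weakly gel a suspension so that air survives centrifugation. Because heating coarsens bubbles and pressure shrinks them, voids could mimic an interaction between coagulant and process.

For every treatment, we will report hardness and cohesiveness (second compression area divided by first) beside cross-section photographs and the storage modulus, G′, which is generally less sensitive to voids. G′ will be measured at 1 rad/s with a roughened plate, within the linear range established by a strain sweep.

Three rules will govern comparisons with coagulant-free controls.

1. Higher hardness and G′ will support reinforcement.
2. Lower hardness and G′ without visible voids will suggest a weaker network.
3. Lower hardness and cohesiveness with stable G′ and larger voids will be reported as suspected defects.

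Photographs cannot exclude coarse aggregation as a cause. Where voids differ, we will therefore degas before gently adding coagulant and reassess voids and hardness, treating this control as unvalidated. We will also include pH-matched controls for calcium and weigh liquid expelled during setting.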